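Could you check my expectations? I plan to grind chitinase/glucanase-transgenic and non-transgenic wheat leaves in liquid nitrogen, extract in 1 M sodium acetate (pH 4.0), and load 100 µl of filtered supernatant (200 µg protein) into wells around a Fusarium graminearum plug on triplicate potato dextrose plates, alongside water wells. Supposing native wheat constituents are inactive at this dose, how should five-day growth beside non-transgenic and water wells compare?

Let's start with what goes into each well. One gets water, while the other gets wheat protein, which we are assuming is inactive, in 1 M acetate at pH 4.0. So we need to ask whether that buffer could inhibit the fungus by itself.

Acetic acid has a pKa of about 4.76, so roughly 85% is undissociated at this pH. That form crosses fungal membranes and acidifies the cytoplasm, and concentrations of roughly ten to a few tens of millimolar can strongly restrict growth.

Could dilution rescue us? Each well holds 100 µmol of total acetate. Spread through a few millilitres of nearby agar, that is still roughly 20 to 50 mM, and even across a whole 25 ml plate, each extract well contributes 4 mM. Potato dextrose agar is mildly acidic and weakly buffered, so it won't neutralise the load. Diffusion and metabolism may soften the effect over five days, but hyphae approaching the wells are still likely to be held back.

We should therefore expect less growth beside the non-transgenic wells, probably a flattened colony edge or a clear zone, while mycelium grows up to and over the water wells. The transgenic extract will carry the same inhibition, which could mimic or mask the enzymes' effect. We should exchange both extracts into something mild, such as 10 to 20 mM phosphate at pH 6, match their protein again, and add wells of that buffer alone. Extra inhibition by transgenic over non-transgenic extract is then our evidence for transgene activity.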